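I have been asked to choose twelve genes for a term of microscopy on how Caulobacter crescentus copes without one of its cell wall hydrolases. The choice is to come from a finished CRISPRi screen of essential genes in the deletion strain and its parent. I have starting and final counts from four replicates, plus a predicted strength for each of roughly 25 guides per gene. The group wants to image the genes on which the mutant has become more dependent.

Whatever I leave off this shortlist will never reach the microscope, so I should think about what my ranking cannot see. Area between fitness curves would find the gradual responders. But a division gene might tolerate hardly any repression in the parent and still less in the mutant. Its curves would share a floor and part only at the weakest guides, giving a tiny area. I therefore need to score that end separately before choosing anything.

First I'll convert counts to log2 fold changes against non-targeting guides, at matched generations, and rescale strength s to run from 0 to 1.

Next I'll fit f(s) = B/(1 + exp(−H(s − M))) per gene and strain, with plateau B, steepness H and midpoint M. I must let M go negative and leave f(0) free, since the weakest guides can still repress. Flat, deeply depleted genes stay in.

Then I'll take mutant minus parent twice, once averaged over s and once at s = 0. Where guides near zero are missing, I'll use the lowest strength covered in both strains. A paired bootstrap including replicate variation will give 95% intervals. Either interval excluding zero makes a candidate, with false discovery adjustment across both sets of tests.

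My twelve must come from the union, with no area cutoff afterwards. I'll record the sign and detecting score, and take well-supported negative hits from both lists.

Before committing, I'll plot each measure strain against strain and judge candidates against any overall shift, keeping the original values because detrending could remove a real shared sensitivity. Each weak-end pick needs several agreeing weak guides with counts above detection. Genes saturated throughout in both strains need an earlier sample or remain unresolved.

Few hits of this kind have been individually validated, so I'll retest mine with weak, strong and non-targeting guides. The weak guide should separate the strains, while the strong one should impair both.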